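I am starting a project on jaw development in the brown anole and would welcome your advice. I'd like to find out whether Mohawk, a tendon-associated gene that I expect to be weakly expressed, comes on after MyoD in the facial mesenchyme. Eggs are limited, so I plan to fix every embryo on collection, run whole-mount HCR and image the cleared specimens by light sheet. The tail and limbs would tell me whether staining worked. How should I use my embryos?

Please don't fix them all, because your timing series should start with unfixed tissue. My reason comes from the mouse. There, fixed whole mounts show no Scx in the E11.5 jaw, even with enough probe to stain ribs and limb clearly, while fresh-frozen sections show low facial Scx at the same age. That makes MyoD appear to lead when both are already detectable. The same miss isn't established for Mohawk or for lizards, but a well-stained tail would not exclude it.

At each stage, embed fresh heads in OCT, freeze them and cut cryosections through the jaw. Cover the young stages especially, including any that look negative in whole mount. Run HCR for both genes on the slide, then go to the confocal without clearing. To check a dim signal, image a no-probe slide with unchanged settings and make sure that the signal sits in jaw mesenchyme.

Report first detections with the method, and sample earlier if the genes tie. Give the sections first claim on your eggs, and use spare embryos for mapping strong domains.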